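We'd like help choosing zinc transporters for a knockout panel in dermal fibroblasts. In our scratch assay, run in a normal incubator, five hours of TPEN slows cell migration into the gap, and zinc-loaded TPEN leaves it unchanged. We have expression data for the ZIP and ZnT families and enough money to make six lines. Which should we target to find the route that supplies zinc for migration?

Test for copper dependence before ordering any guides, because your data don't yet tell you which metal's transporters to target. In oxygenated medium, TPEN can pull Cu(I) from tight binding sites, since oxidation traps it on the chelator as Cu(II). Zinc dissociates slowly from TPEN and blocks that capture, so your control would look the same if migration needed copper.

1. Pilot viability for TPEN, PSP-2 and copper-loaded PSP-2. PSP-2 is a membrane-permeant, Cu(I)-selective chelator, and impermeant bathocuproine disulfonate cannot replace it. In fibroblasts, 10 µM for five hours is a sensible starting point and should remove roughly half the copper. Longer exposures need their own titration.
2. Run four arms in the same scratch experiment: vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). This is the comparison that decides your panel.
3. Use spare wells for extra doses or zinc-loaded TPEN. The latter shows only whether unoccupied chelator is required.
4. Measure copper, zinc, iron and manganese in parallel dishes by ICP-MS. Oxygen-driven capture is established in buffer, so check what your cells really lose. You also need confirmed copper depletion to trust a negative PSP-2 result.

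Then let the outcome direct the money. If PSP-2 slows migration and copper loading abolishes the effect, copper is implicated. Zinc isn't excluded, but TPEN no longer justifies an all-zinc panel, and copper-handling genes such as CTR1 and ATP7A deserve places.

If only TPEN works although PSP-2 lowered copper, zinc is more plausible. Look for a change in mobile zinc by imaging, then start with your best-expressed ZIP importers. Keep manganese and iron in mind, as TPEN removes those too.

If either loaded chelator slows migration, investigate effects unrelated to metal removal before making any lines.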